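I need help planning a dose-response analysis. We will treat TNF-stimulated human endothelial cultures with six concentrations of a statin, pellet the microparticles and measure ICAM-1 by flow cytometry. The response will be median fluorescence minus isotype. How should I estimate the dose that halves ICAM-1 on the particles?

First establish that your response measures ICAM-1. Particle preparations can outstain an isotype without the antigen, more plausibly through antibody sticking to particles than through stray debris or antibody clumps, though any could contribute. Your curve might follow that background.

Prepare particles identically from two or more cell types that remain ICAM-1-negative under your stimulation, as one alone can miss false staining. Match particle amounts, antibody and concentration. Fit the curve only if statin-free endothelial particles reliably exceed every negative. Otherwise, report no specific staining and give no halving dose.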